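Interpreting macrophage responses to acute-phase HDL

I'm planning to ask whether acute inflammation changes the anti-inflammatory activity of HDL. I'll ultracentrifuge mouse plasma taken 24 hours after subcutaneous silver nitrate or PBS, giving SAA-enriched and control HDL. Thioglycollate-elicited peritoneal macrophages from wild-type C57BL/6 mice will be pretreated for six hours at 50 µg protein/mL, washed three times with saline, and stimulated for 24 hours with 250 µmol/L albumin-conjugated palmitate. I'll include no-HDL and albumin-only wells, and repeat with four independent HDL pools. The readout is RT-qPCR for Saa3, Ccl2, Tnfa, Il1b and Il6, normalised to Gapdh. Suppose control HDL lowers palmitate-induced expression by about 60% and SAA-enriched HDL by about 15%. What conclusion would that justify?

One consideration is that these macrophages make SAA3, which might associate with the added HDL. However, strong induction should come mainly with palmitate, after you have washed the HDL away. During pretreatment, secretion would have to be a substantial fraction of 50 µg/mL to remodel the particles, whereas it is probably far lower. Loading control HDL with SAA3 would also tend to narrow the difference, so it is an unlikely explanation for your gap.

Another is that SAA-enriched HDL might stimulate the cells itself, offsetting some protection. HDL binding greatly dampens SAA's inflammatory activity, and three washes limit carryover. Any remaining priming would still be part of that HDL's net effect, although HDL-pretreated wells without palmitate would help separate the two.

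If the difference holds across your four pools, you can conclude that HDL from acutely inflamed mice is substantially less able, per unit protein, to suppress palmitate-induced inflammatory gene expression in these macrophages, retaining about a quarter of the control effect. The result would not establish that SAA itself is responsible, since inflammation also changes HDL's lipids and other proteins, including its apoA-I content. That further claim would need HDL from inflamed SAA-deficient mice, or control HDL loaded with SAA.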